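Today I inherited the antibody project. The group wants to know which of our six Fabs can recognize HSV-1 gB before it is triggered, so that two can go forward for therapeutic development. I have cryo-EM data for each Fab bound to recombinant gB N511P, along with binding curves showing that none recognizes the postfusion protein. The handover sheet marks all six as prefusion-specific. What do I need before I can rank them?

First I need to know which shape these Fabs were offered. N511P puts a helix breaker where the central helix kinks during priming. Since that helix is straight in both closed and postfusion gB, the mutant settles into the open intermediate. Each Fab might therefore recognize only primed gB, or a surface shared with closed gB. The existing curves cannot separate those possibilities.

So I need new antigen. I will express tagged wild-type residues 31–904 behind a signal peptide in human suspension cells and solubilize with DDM/CHS at pH 8. Something like eight in ten particles should be closed. For uniformly closed binding material, I will also make S392C/A527C with no proline, which fastens domain II to the central helix.

These expectations have a narrow evidence base, so I will subclassify both preparations in 3D, looking for an intact apex and unbent helices. Then I will repeat the binding measurements and image promising complexes. Any epitope near residue 392 needs judging on wild type, because the cross-link deforms that loop. Ranking comes afterward.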